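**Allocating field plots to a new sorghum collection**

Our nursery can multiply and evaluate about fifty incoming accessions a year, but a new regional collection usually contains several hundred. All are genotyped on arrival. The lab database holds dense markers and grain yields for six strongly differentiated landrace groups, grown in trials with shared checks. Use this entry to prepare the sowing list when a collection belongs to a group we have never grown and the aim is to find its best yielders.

1. **Adjust yields for trial and block, preserving genetic differences among groups.** The shared checks help separate field conditions from genetics. Centring each group on zero would erase useful information.

2. **Build one genomic relationship matrix, G, for old and new accessions.** These relationships carry yield information to the newcomers.

3. **Fit genomic BLUP with the intercept as the only fixed effect.** Use y = μ + u + e, with Var(u) = Gσ². This is the crucial choice. A fixed group factor usually worsens ranking even inside a new group, plausibly because group contrasts help estimate allele effects. Fixed principal components (PCs) often change little, but their unshrunk slopes can extrapolate badly, occasionally costing tenths of correlation.

4. **Compare alternatives by removing each recorded group entirely.** Correlate predictions with yields within the removed group, review the mean change and worst loss, and switch only for consistent gains. Random folds conceal the penalty because every group remains in training. Experience elsewhere is mixed, and weaker structure may cost less, so always run this check.

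5. **Subtract the leading PCs' contribution from G and inspect what remains.** A collection with few remaining links to recorded accessions deserves particular caution, since little beyond broad ancestry supports its predictions.

6. **If marker effects seem to differ among groups, try a distance-weighted kernel.** Multiply the marker cross-product XX′ elementwise by a Matérn correlation of distances between leading PC coordinates, so that distant accessions share less information. Estimate scale and shape by restricted maximum likelihood from several starts. Require strongly improved fit, such as a lower BIC, and agreement from step 4, because marginal improvements can accompany large accuracy losses. This rule was devised in hindsight and is provisional.

7. **Sow the fifty accessions with the highest predicted u.** These have the best expected yields. Any later association tests on them will still need structure correction.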